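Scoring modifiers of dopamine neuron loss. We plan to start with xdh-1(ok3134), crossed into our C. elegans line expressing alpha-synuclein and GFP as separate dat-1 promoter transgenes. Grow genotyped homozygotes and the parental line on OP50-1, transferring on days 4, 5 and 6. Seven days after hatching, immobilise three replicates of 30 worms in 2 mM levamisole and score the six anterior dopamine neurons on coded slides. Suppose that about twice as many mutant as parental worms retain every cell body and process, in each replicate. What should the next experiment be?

Scoring neurons by GFP was developed for transgenic worms with stable expression, and it assumes that the compared strains receive the same alpha-synuclein dose. Repetitive transgenes can be silenced in some backgrounds, particularly those altering small-RNA or chromatin pathways, and reduced alpha-synuclein would mimic protection. Because GFP is a separate transgene, it does not report that protein directly.

However, xdh-1 encodes xanthine dehydrogenase, a purine catabolic enzyme with no evident role in silencing. Doubling the intact fraction would probably require a substantial fall in alpha-synuclein. Silencing that strong would probably also dim GFP driven by the same promoter, making fine processes harder to score as intact. Selective silencing is possible but unlikely, whereas losing an enzyme that can generate reactive oxygen species is a plausible route to protection.

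The remaining question is attribution, since one allele can bring linked background mutations through a cross.

The likeliest reading is that loss of xdh-1 protects these neurons. The next experiment should restore wild-type xdh-1 under its own promoter in the mutant and repeat the day-seven scoring, comparing rescued animals with non-transgenic siblings and the parental line. Degeneration should return towards the parental level. Tissue-specific rescue can then establish where the gene acts.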